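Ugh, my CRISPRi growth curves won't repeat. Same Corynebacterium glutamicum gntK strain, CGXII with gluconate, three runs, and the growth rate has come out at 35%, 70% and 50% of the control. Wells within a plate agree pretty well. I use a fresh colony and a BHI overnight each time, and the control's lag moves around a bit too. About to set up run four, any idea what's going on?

My best bet is the BHI overnight. Agreement within plates and a shifting control lag both suggest that cells start each run in a different state, with varying time in stationary phase, nutrient carryover and amounts of GntK still to dilute out.

For run four, grow a 6 to 8 hour BHI starter, then a CGXII glucose preculture, with inducer if your system uses one, for at least five doublings. Harvest at the same exponential OD each time, wash in carbon-free CGXII and start at a fixed OD600, around 0.5, maintaining induction. Setting up several preculture dilutions helps you catch one at the right stage. Use fresh protocatechuate and the same trace element stock, since iron availability affects lag.

The next suspect is variation between colonies, including partial loss of CRISPRi function. Take three colonies separately through both the old and new routines on one plate, with matched controls. If the new routine brings them together, the preculture was the likely cause. If a colony stays fast under both, sequence its guide and dCas9, and start future runs from frozen aliquots of a verified clone.

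Before setting up, refit the old curves over the same blank-corrected OD window, because a knockdown that slows progressively gives different rates depending on where you fit. If scatter persists, measure gntK transcript at inoculation to see whether repression itself varies. Starting induction during lag may also favour weakly repressed cells, so if that was your routine, try withholding inducer until a fixed early exponential OD on gluconate, with at least three doublings left.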